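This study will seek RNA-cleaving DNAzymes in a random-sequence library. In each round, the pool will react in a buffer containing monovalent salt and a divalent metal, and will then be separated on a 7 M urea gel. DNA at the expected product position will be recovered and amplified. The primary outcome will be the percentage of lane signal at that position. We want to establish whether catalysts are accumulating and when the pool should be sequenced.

**Rationale.** Band position alone will not count as evidence of cleavage. Salt carried into loading buffer lets certain uncut guanine-rich strands fold, seemingly into quadruplexes, within minutes after heating ends. These remain folded in the gel, migrate with product and can dominate later rounds. Enrichment and metal dependence are therefore insufficient.

**Sample handling.** Every reaction will be chelated with EDTA, ethanol-precipitated and redissolved in 7 M urea loading buffer without added salt. With the gel already prepared, samples will be held at 90 °C for five minutes and loaded without delay. The primary outcome will come only from these lanes.

**Validation.** When a product band first appears, and again before sequencing, one reaction will be divided. One portion will be handled as above, and the other mixed directly with loading buffer, heated and cooled. Both will run beside size markers. Less product and more full-length DNA in the desalted lane will be read as evidence of folding. Distinct labels flanking the cleavage site will test for both fragments.

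**Decision.** If uncut DNA explains the band, we will stop and attempt a restart from an early round. If both fragments are confirmed, we will continue to sequencing.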